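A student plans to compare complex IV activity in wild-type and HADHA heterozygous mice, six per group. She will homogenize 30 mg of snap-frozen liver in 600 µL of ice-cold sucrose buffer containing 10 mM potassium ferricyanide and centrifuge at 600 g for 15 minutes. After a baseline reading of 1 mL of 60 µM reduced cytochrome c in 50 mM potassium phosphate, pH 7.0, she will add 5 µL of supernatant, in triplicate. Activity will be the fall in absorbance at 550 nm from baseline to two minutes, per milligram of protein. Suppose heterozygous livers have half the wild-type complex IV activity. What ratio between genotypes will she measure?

Let's follow everything that enters the cuvette. The extract contains other activities that could oxidize cytochrome c, such as peroxidases. To matter, they would have to rival complex IV, which normally dominates this reaction in liver, so we expect only a small background from them.

The buffer, however, brings ferricyanide, which oxidizes reduced cytochrome c directly within seconds. Diluting 5 µL of 10 mM into 1 mL gives about 50 µM of a one-electron oxidant, against 60 µM substrate. Liver glutathione, ascorbate and protein thiols will consume some beforehand, but the tissue is diluted about twentyfold, so we can roughly expect 40 to 45 µM to survive. Because the baseline precedes the addition, all that chemical oxidation counts as activity.

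We therefore get an immediate absorbance drop of roughly 0.8 out of an available 1.1 to 1.2, regardless of genotype. Suppose, for illustration, that ferricyanide oxidizes 45 µM and wild-type enzyme oxidizes 60% of the remaining 15 µM in two minutes. With first-order kinetics, half as much enzyme oxidizes about 37%. Our totals are then 54 and 50.5 µM, giving a ratio of 0.94. Dividing by protein cannot remove this shared offset.

She will measure a heterozygous-to-wild-type ratio near 1, roughly 0.9 to 1.0, instead of 0.5. She should homogenize without ferricyanide, measure the initial rate or first-order rate constant after mixing, and subtract a cyanide-inhibited blank. Ferricyanide should be added only at the end, to establish the fully oxidized absorbance.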